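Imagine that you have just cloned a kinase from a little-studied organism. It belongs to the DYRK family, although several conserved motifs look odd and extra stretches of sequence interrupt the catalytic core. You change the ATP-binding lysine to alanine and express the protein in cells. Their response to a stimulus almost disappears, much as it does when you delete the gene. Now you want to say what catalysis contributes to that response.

A hurried report would label this mutant "kinase-dead", and could underestimate its activity more than tenfold. In a divergent DYRK, the lysine mutant can be roughly half active and still strongly dominant negative. A nearly inactive mutant may have no dominant effect at all. Cells can be responding to abundance and partner binding as well as catalysis.

So make a set: the lysine mutant, an activation-loop tyrosine-to-phenylalanine mutant, a catalytic-aspartate mutant and changes at atypical loop residues, including returns to consensus. Find a substrate and a linear reaction time using wild type. Then assay equal amounts together with a mock purification, keeping the signal unsaturated and replicating enough to see twofold differences. Subtract the mock from everything, divide each mutant by wild type and multiply by one hundred. Your control is a well-behaved protein that lands near zero. Only then interpret the phenotypes, with activity and expression beside them.

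We have too little evidence to say how often divergent kinases behave this way, so measure yours. For conventional kinases, still expect the lysine substitution to work.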